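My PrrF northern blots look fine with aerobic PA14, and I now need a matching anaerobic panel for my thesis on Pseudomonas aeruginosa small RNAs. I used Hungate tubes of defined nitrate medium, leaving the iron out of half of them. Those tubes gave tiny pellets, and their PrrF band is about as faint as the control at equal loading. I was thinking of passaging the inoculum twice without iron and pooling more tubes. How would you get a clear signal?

Skip the extra passages, because harsher deprivation is unlikely to strengthen that band. Tiny pellets with little PrrF or pvdS induction are what iron omission tends to give during nitrate respiration, possibly because the cells are too depleted to react. Pooling would only collect more uninduced cells.

I would change how you withhold the metal. Grow your inoculum with all its metals, then dilute it to OD600 0.05 in purged, acid-washed tubes of complete medium, including 10 mM nitrate, 5 µM Fe(II) and 1 mM calcium. Add the Fe(II)-binding protein calprotectin at 10 µM to half, and an equal volume of its buffer to the rest. It needs that calcium to bind well. Extract after about 8 hours at 37°C. Expect better growth than with omission and far more PrrF and pvdS.

Other groups have had mixed success, so first try 0, 10 and 20 µM, and take the lowest dose giving a strong band with increasing colony counts. Back it up with feoB and phuR, and track znuA and mntH2, since calprotectin also binds other metals.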